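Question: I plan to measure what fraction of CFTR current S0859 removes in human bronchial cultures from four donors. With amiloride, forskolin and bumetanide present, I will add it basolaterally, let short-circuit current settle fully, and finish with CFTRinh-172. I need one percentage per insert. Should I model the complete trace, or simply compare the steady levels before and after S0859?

Best answer: Whenever you equate a drug's effect with its target's contribution, ask whether it moves anything else in the signal, because that gets counted too. S0859 does. In these cultures it first causes a small rise, probably carried by calcium-activated chloride channels, which overlaps the decline and can distort a fitted time constant.

To bias a result, though, the extra current has to be flowing during the part of the trace that you use. Your first level precedes the drug, and your second comes after the transient has passed. You may well see the bump, but it should barely affect either number.

Compare the steady levels. Average a flat stretch on each side, and divide the drop by the stimulated current before bumetanide, taking the final CFTRinh-172 level as zero. No additional blocker or correction is needed.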